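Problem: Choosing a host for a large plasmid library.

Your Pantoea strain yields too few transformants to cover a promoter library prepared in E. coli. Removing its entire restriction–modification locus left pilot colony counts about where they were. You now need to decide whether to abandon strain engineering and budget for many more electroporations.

Your deletion also removed the methyltransferase. That can switch on a nuclease targeting methylated DNA, cancelling a real gain, so postpone scaling up.

Disable the endonuclease alone. Using library DNA with unprotected sites, divide this strain's transformants per microgram by the parent's. If the gain is substantial, use this host and budget from its efficiency.

To diagnose the original deletion, compare plasmid extracted from it with plasmid from the parent. Poorer transformation with parental DNA, relieved by expressing the methyltransferase during competent-cell growth but not by empty vector, indicates a substituted barrier.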